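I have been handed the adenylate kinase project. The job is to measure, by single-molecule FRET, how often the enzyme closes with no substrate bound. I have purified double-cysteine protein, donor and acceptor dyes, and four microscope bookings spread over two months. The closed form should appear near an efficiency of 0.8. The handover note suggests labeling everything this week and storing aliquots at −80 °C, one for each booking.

The storage step needs thought, because my answer is a small high-FRET population. Labeled EF-Tu can acquire a population at 0.9–1 after thawing, even when flash-frozen in 25% glycerol. Anything similar here would blend into my closed peak, and I would report it as spontaneous closure. That observation concerns one protein and dye pair, so I have to find out whether my kinase behaves that way.

I will label a small batch just before each booking, hold it on ice in the dark, and freeze only the surplus. On the first day I will record replicate histograms of never-frozen enzyme without ligand, selecting doubly labeled molecules and noting the fraction above 0.9. I will also confirm that the inhibitor Ap5A promotes closure.

If I need a backup, that particular tube must repeat both controls, since the effect can spare one aliquot and hit the next. An increase above 0.9 beyond my fresh replicate scatter means labeling again. If thawed tubes repeatedly match fresh enzyme, I can reasonably switch to frozen stocks.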